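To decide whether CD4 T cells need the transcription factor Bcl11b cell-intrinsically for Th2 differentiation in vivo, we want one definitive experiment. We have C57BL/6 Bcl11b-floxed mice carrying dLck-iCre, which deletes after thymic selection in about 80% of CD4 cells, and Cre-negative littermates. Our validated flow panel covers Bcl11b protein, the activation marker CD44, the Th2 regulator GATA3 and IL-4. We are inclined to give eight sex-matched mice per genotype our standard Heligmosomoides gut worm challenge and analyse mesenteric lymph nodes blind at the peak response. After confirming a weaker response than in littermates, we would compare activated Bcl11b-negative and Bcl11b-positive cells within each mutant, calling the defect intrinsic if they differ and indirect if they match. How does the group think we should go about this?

Deletion in about 80% of CD4 cells leaves a Bcl11b-positive minority in the same lymph node, exposed to the same worms and cytokines. Differences in worm burden, or deletion in CD8 cells, therefore cannot by themselves explain a gap between the two populations. Misclassification is also a small concern, since the validated panel measures Bcl11b protein directly.

The origin of that minority matters more. Cells are not randomly assigned to escape Cre. Distal Lck activity varies between subsets, and deletion is relatively poor in regulatory T cells. Any survival or proliferative advantage then enriches escapees with a history of expansion before infection. Regulatory and memory-like cells are often CD44-high, so they enter the activated gate alongside worm responders. Meanwhile, deleted cells that fail to activate or die never enter it. GATA3 and IL-4 could thus differ because the gates hold different kinds of cell.

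A match is also ambiguous. Th2 cells supply IL-4 that reinforces GATA3 in their neighbours. If four fifths of the cells intrinsically cannot contribute, that supply could fall to roughly a fifth, and further as feedback weakens. Both populations might then respond poorly, and an intrinsic defect would be called indirect. A weaker response than in littermates is expected under either explanation, so it cannot separate them. These distortions are not certain, but they are plausible enough to prevent a definitive answer.

The one experiment should therefore be a mixed bone marrow chimera. Reconstitute irradiated hosts with a minority of mutant marrow and a majority of wild-type marrow, using congenic markers that distinguish both donors and the host, and make parallel chimeras with Cre-negative littermate marrow replacing the mutant. After reconstitution, challenge and analyse blind as intended, confirming Bcl11b loss by staining and scoring both total and activated conventional CD4 cells. A defect that persists beside normally responding wild-type cells, and is absent from control chimeras, is intrinsic, while rescue indicates an indirect effect.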